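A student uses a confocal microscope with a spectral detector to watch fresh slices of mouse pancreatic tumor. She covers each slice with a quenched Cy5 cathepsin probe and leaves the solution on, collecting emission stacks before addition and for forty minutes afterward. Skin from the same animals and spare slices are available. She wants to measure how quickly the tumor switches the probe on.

**Why might one Cy5 spectrum give the wrong rate?**

Intact probe bathing the slice still emits, and a lone dye reference assigns most of that light to activation. Subtracting the first frame cannot correct a contribution that changes as probe soaks in or is consumed. Its spectrum may differ enough, however, to be fitted separately.

**How should she analyze the stacks?**

At identical settings, she records untreated tissue, the empty dish, probe on skin immediately after addition, and tumor at peak activation. Early tumor is a poor intact reference because activation can start within a minute. She subtracts matching autofluorescence from both probe spectra, then fits I = a·Activated + u·Intact + b·Tissue + s·Dish with nonnegative weights. She plots summed a, minus its pre-probe value, per treated area.

**What would justify trusting the result?**

Evidence for the shift is narrow, so her own peak-normalized probe spectra must differ more than replicates do. Skin should stay low in a, and an inhibitor should suppress the tumor's rise. If separation fails, she uses one dye spectrum, baseline subtraction and an inhibitor control.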